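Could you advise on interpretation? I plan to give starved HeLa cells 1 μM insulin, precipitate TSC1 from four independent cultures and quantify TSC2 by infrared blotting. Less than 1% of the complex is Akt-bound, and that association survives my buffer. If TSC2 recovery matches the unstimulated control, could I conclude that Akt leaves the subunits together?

Your measurement puts two kinds of complex into one category, and a pooled figure understates whatever distinguishes its unusual members. A fracture calculator that records previous breaks simply as yes or no underestimates risk in people with several, because they are grouped with everyone else who answers yes.

Here the unusual members are the complexes on Akt. If half came apart, your band would drop by 0.5% at most, so you could dismiss real remodelling.

To test it, pull down Akt and compare the subunits it carries. Use a pan-Akt antibody, milligrams of lysate and an IgG control. Blot for all three proteins, and check that inputs are steady. A lower TSC1/TSC2 with unchanged TSC2/Akt indicates altered composition. Then use an Akt inhibitor to test whether kinase activity causes it.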